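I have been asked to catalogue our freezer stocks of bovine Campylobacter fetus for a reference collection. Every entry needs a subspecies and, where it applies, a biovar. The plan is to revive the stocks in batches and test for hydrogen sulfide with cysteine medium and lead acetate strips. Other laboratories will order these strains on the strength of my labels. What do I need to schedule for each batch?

The thing to build the calendar around is a second reading at five days. If I stop at the standard 72 hours, I risk filing intermedius isolates as biovar venerealis, because some are still negative then. Most of those turn by day five, whereas venerealis stays white. A Friday start gives me readings on Monday and Wednesday.

Before that, I need the subspecies. Subsp. fetus has an intact L-cysteine transporter and usually blackens the strip, so it could pass for intermedius in both my tests. I won't rely on growth in 1% glycine, which puts some subsp. venerealis in the wrong subspecies. I'll require both nahE and ISCfe1 by PCR. ISCfe1 alone won't do, since the ISC2 primers are known to amplify a strain of C. hyointestinalis. I still prefer ISC2, and I'll use it on any nahE-positive stock recorded as negative with the 2007 primers. Its advantage is a computer prediction, and the assays may agree in my hands, but retesting is cheap.

Each batch needs an uninoculated vial, a biovar venerealis strain and a proven H2S-producing intermedius strain, all kept for five days. Blackening in either of the first two, or none in the third, means I check purity and reagents before labelling anything.

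With good controls, a confirmed subsp. venerealis isolate that blackens at either reading goes in as intermedius. A few intermedius isolates can stay negative even at five days, so all remaining negatives get transporter PCR. I'll enter 310 bp as biovar venerealis. For 714 bp I'll write "intermedius favoured, 714 bp, strip negative at five days", because the band doesn't show that H2S is made.

I'll order the primers now, start batches on Fridays, and leave the biovar field empty for every negative until its PCR is back.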